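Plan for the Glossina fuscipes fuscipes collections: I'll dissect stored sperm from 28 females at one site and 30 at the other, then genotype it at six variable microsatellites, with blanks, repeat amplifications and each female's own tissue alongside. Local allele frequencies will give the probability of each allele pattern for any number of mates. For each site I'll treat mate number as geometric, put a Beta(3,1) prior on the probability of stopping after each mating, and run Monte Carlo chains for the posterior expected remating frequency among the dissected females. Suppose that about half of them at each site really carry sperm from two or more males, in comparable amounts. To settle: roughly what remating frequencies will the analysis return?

Let's start with what this kind of calculation was built for: mixtures of DNA from unrelated diploid individuals. It assumes that each contributor shows all his alleles, in detectable amounts, drawn from known frequencies. Does stored sperm qualify? Each sperm is haploid, but thousands together display both of a male's autosomal alleles, and we simply allow him one at any X-linked locus. We have comparable contributions, local frequencies and the female's genotype, so the assumptions hold.

Next we might worry about the prior, since Beta(3,1) favours stopping and implies only 25% remating. To dominate, it would need genotypes that leave mate number ambiguous. But a reproducible third paternal allele excludes a single male, and two males will rarely mimic one across six variable loci. We therefore know almost every female's status, and the prior mostly influences whether a mixture is assigned two males or three.

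We should also ask whether the geometric shape fits. Suppose 15 of 30 females have one mate and 15 have exactly two. We then have 30 stops and 15 continuations, giving Beta(33,16) and a continuation probability of about 0.33. If mate numbers really are geometric, we have about 30 continuations and get about 0.48. So that parameter is sensitive to the shape. Our target, however, is the fraction of these dissected females with at least two mates, and their genotypes fix that fraction in either case.

We should get roughly 50% at each site, about 14 of 28 and 15 of 30, with little pull towards 25%. We obtain it by averaging each female's posterior probability of having two or more mates, rather than reporting one minus the stopping probability. Extending it to the wider populations adds sampling uncertainty of roughly 18 percentage points either way.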